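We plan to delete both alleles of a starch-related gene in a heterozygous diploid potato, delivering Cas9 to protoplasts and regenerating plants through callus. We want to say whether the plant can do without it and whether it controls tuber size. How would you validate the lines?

You will see only cells that can regrow after the alteration, and any that sidestep its cost have an advantage. Stocks can change unnoticed as they multiply, as when root bacteria drop a marker plasmid and vanish from selective counts, though your mechanism would differ.

In the yeast Candida, independent PCR-verified knockouts can all become homozygous along most of a chromosome, possibly because that lets them survive. In potato this is only a suspicion, but matching lines could wrongly suggest both that the gene is unnecessary and that it sets tuber size.

Sequence the immediate parent, every knockout, and single-allele and unrelated edits regenerated alike. Look genome-wide for allele fractions going from 0.5 to 0 or 1. The controls should reveal what the procedure alone does. If all knockouts carry large tracts, leave dispensability undecided and compare each with its own complemented line.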